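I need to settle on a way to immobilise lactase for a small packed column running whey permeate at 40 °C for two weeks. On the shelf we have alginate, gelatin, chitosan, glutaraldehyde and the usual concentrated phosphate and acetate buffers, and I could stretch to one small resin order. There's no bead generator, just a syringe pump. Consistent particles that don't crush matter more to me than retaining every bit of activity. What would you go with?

I'd order a rigid epoxy methacrylate resin, around 300 to 500 µm. It packs evenly and resists crushing, whereas alginate can soften in permeate.

1. Offer 20 to 50 mg protein per gram of wet resin in 0.5 to 1 M phosphate, pH 7.
2. Roll for 24 hours at room temperature, since stir bars grind beads.
3. Check the supernatant for unbound activity, then wash and pack.
4. Start at five bed volumes per hour and adjust for conversion.

Use Aspergillus oryzae lactase with filtered, pasteurised permeate at pH 4.5, which also slows bacterial growth, and keep the reservoir cold. Yeast lactase is unlikely to last a fortnight at 40 °C.

If the order falls through, use syringe-dripped chitosan beads activated with 1% glutaraldehyde in a short bed.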